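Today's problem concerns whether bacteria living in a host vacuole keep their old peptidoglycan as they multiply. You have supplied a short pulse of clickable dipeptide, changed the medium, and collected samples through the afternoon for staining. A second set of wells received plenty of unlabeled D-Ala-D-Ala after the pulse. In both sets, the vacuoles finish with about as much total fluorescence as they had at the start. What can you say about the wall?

Think of a basin whose water level never changes. Perhaps the plug is in, or perhaps the tap is running as fast as the drain. Here the tap is probe that stayed inside the cells when you changed the medium. Unlabeled dipeptide may turn it down only slightly, so the agreement between your two sets settles little.

To close the tap, choose a quick, reversible inhibitor, such as 125 µM MP265 for *Chlamydia*, and prove that bacteria given inhibitor and probe together stay dark. Then add it at the start of the chase, with a vehicle control beside it, and sample several times in the first hour. Provided the bacteria remain present and viable, falling fluorescence per vacuole shows you the drain. Fit L(t) = A·exp(−kt) + C, and ln(2)/k gives the half-life under arrest, which may differ from the undisturbed value.

Now reopen the tap. Remove the drug after an hour, supply no new probe, and look 30 and 60 minutes later. If the walls light up again, a supply was there all along. Some species really do keep their walls, and their label will outlast the block.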